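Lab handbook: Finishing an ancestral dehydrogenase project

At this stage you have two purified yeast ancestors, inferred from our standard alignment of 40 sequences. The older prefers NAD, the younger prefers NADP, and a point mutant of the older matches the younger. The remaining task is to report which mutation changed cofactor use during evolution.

1. Write only "sufficient in this background" for now, because thin sampling can collapse later independent gains into one ancestral substitution.
2. Add all usable homologs, especially early branches within lineages and close outgroups, since these expose separate origins.
3. Recompute the tree and ancestors, then count the residue's origins. Unchanged cofactor preferences do not verify its timing.
4. Repeat on growing subsets to check stability, because no sequence count guarantees it.
5. Assay the revised candidates in the new older ancestor. A likely historical cause needs both placement and effect.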